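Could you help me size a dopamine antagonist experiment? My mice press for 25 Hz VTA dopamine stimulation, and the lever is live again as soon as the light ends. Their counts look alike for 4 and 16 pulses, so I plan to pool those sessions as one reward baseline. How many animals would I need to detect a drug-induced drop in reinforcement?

Hold off on pooling. Both trains may drive your mice as fast as they can press, hiding reward differences and perhaps your drug effect. Retest with presses unrewarded for 1 s after each train ends, then calculate sample size from a train giving intermediate rates.

Pilot that gap, since results vary between labs. Three seconds can suppress mice, yet rats can work through twenty. Try random ratios of 5–10 too. Ratios sometimes abolish responding, but these can distinguish 50 from 20 Hz in rats, which leaves duration for you to check.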